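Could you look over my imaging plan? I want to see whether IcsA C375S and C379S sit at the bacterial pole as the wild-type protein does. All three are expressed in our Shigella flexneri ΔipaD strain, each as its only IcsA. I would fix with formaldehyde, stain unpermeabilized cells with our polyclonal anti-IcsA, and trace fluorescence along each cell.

Your plan suits these strains. The concern with C375S and C379S arises in an otherwise wild-type background, where at least one polyclonal fails to stain fixed, intact cells even though the protein is exported. Your constructs are in ΔipaD, where type III secretion is always active and both mutants do stain. You therefore have no need for a protease assay or a tagged construct before imaging.

Grow the three strains to the same growth phase, then fix and stain them side by side. Include cells lacking IcsA and a sample with secondary antibody alone to set the background. Choose an exposure that does not saturate the brightest poles and keep it for every slide.

Select well-separated cells in phase contrast so that brightness does not bias your choice. Trace each long axis, normalize for cell length, and compare polar enrichment across independent cultures. Name the ΔipaD background in the figure legend, and go ahead with your polyclonal to map all three proteins.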